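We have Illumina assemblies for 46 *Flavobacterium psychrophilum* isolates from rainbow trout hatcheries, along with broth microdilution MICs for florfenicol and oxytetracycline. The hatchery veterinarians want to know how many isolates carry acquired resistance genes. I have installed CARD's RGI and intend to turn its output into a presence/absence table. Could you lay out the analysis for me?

The choice that matters most is to keep RGI's Loose hits. By default, it reports only Perfect and Strict hits, and Strict requires passing a bitscore cutoff set for each gene. That cutoff can be so tight that a full-length floR with 99% protein identity goes unreported in this species. If such a variant dominates your hatcheries, you could count zero carriers from excellent assemblies.

1. For each isolate, run `rgi main -i isolate.fasta -o isolate -t contig --include_loose`.
2. Filter protein homolog hits in every category to at least 80% identity and 80–120% of reference length. Confirm that each alignment spans most of the reference.
3. These starting values are unvalidated, so sort the unfiltered hits by identity and look for a gap between close matches and the many distant ones. Inspect intermediate hits and any whose `Best_Hit_Bitscore` is just below `Pass_Bitscore`.
4. Run ResFinder on all 46 assemblies, keeping imperfect matches.
5. Count intact genes supported by both tools as present, and settle disagreements by aligning directly to the reference. Nearby mobility genes and GC content unlike the rest of the genome support acquisition.
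6. Compare the calls with your MICs. Where resistance is unexplained, search the annotation and accessory genes, and list candidates separately. Carriage of floR and resistance do not always coincide, and point mutations need their own analysis.
7. Report negatives as "not detected", giving your thresholds and the software and database versions.

How often the defaults miss real genes is unknown, and cutoffs can change between releases. If you have a known carrier of a floR variant, check that the pipeline finds it before you send the veterinarians a count.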